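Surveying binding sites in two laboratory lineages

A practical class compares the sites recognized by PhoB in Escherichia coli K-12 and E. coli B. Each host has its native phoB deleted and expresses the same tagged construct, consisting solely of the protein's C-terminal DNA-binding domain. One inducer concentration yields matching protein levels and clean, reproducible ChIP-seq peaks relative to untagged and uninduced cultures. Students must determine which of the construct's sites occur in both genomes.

Compare the existing datasets directly at the matched dose. Set one standard for both hosts, for instance greater than fourfold enrichment with an irreproducible discovery rate under 0.05, and score a site as shared when it qualifies in each. Plot the paired enrichment values, distinguishing promoters from other positions. Where a peak seems absent, loosen the enrichment cutoff, then inspect the genome alignment for a lost region or altered motif.

More work would be warranted with a full-length regulator whose binding depends on phosphorylation. Equally abundant proteins can then differ around fivefold in their phosphorylated share, and either host's list can have gaps. Both hosts would need two induction levels and Phos-tag measurements. Laboratories have not seen this uniformly, so anyone moving to intact PhoB should test its response in a kinase-deficient background.

The class's construct has no receiver domain, so host kinase activity cannot switch it on or off. Matching abundance is sufficient for this purpose. The conclusions apply to where the isolated domain binds, and claims about native regulation would require expression data.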